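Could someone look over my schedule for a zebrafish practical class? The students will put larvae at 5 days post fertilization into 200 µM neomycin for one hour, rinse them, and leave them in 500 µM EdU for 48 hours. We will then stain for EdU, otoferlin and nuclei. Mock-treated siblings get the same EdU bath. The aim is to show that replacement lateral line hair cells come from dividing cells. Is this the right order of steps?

Yes, run it as written. The thing to check in any such schedule is whether EdU is present when the precursors replicate their DNA. That becomes a concern with prolonged damage, such as a full day of gentamicin. There, much of the replication probably happens before the rinse, so EdU should go in with the drug.

Your larvae spend just one hour in neomycin. The proliferative peak comes about 12 to 21 hours after injury, by which time they will have been sitting in EdU for many hours. You have no reason to add it sooner.

Have the students score the same neuromasts in every fish, count cells positive for both EdU and otoferlin through confocal stacks, and calculate one average per larva. Tell them to expect some labeled hair cells in the mock group, because neuromasts are still growing, and clearly more after neomycin. If you have spare larvae, fix some shortly after rinsing, so the class can also estimate how many hair cells were regained.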